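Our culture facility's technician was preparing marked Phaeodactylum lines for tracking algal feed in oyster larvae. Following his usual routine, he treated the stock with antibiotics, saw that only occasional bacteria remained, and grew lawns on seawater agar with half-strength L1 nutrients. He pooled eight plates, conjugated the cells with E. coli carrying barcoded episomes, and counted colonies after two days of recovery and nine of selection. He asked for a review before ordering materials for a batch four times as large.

His recovery and selection times are sound, but he should revise the lawn medium before ordering for thirty-two plates. Phaeodactylum grown on ½×L1 agar with 5% LB yields approximately double the cells. Those cells also give approximately double the exconjugants when mated in equal numbers. Together, these gains could let something near his present eight growth plates supply the larger batch, provided he uses the extra cells for extra matings. Multiplying the existing routine would forgo both.

For each litre, he should autoclave 10 g agar with 450 mL water, let it cool to 50°C, and stir in 500 mL sterile L1 plus 50 mL LB. The lawns then need four illuminated days at 18°C before resuspension at 5 × 10⁸ cells/mL. The same agar serves for mating.

The occasional bacteria he saw are compatible with this approach, and a microscope check at harvest will reveal any overgrowth. Because the supporting evidence is slim, he should try old and new media side by side, equalising diatom density, and size his order from those counts.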